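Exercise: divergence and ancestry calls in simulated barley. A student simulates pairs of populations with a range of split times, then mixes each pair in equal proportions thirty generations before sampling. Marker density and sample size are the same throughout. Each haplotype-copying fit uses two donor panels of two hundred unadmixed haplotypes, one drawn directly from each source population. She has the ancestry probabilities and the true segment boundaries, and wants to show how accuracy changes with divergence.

Plot accuracy against Fst between the sources, and expect it to rise. Divergence is the appropriate explanatory variable for this design.

That reading can fail across real populations, where unsampled sources are represented by whichever donors are available. Panels related about equally to both sources conceal even a deep split, and a measure of panel contrast, Rst, then helps to diagnose the trouble. Here each panel comes from its own source, so greater divergence passes directly to the donors. Dates and proportions are also fixed. No separate panel diagnosis is needed.

Prepare the plot as follows.

1. Estimate Weir–Cockerham Fst between the two source samples in every replicate. Since these samples are available, there is no need to reconstruct the sources from assigned segments. Use the number of haplotypes observed at each site, add up the numerators, add up the denominators, and take the ratio of the totals.

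2. Compute the accuracy that the model expects. With X as the haploid probability of one ancestry and G as the number of positions, E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. When scoring diploid plants, substitute X₁ + X₂ for X and include an extra 2ΣX₁X₂ in the denominator.

3. Compute true accuracy as the squared correlation between inferred and simulated ancestry. The expected value presumes that the model is right, and the known segments reveal any optimism.

4. Draw both accuracies against Fst, showing the spread among replicates at each split time. Gains must level off as accuracy approaches one.

The student can interpret an upward curve as the benefit of divergence. Her caption should state the admixture date, the proportions and the origin of the donors, because the curve describes performance under those conditions.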